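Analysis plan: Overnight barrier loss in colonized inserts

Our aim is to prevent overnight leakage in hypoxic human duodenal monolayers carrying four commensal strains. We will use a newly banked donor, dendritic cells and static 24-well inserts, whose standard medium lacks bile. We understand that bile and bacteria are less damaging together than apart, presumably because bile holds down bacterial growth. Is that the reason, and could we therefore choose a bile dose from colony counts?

Rationale. In this kind of culture, commensals without bile break the barrier and raise TNF-α and IL-10. Bile at 4 mM without bacteria kills most cells within a day under low oxygen. When both are present, the cells live, the barrier holds and both cytokines are lower than with bacteria alone.

The explanation is less secure than the effect. Restrained growth is plausible, but would not by itself explain why the cells survive the bile. The bacteria might soften the stress of bile under hypoxia, or just reduce the dose the cells experience, and bile could also act on the host cells directly. Colony counts would thus tie our choice to a conjecture, and they would not tell us whether the epithelium is alive. We will choose by the state of the monolayer.

Design. Because the donor is new, we will confirm protection before relying on it.

1. We will prepare 1.95 mM taurocholate, 1.95 mM glycochenodeoxycholate and 0.1 mM tauroursodeoxycholate, giving 4 mM bile salts, with 1 mM phosphatidylcholine.

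2. One plate, under our final hypoxic conditions, will hold triplicates with neither ingredient, bile only, bacteria only and both.

3. Colonized inserts will receive 10^4 bacteria of each strain, at the same time as any bile.

4. At 24 hours we will measure Lucifer Yellow permeability and perform live/dead staining, which reveals dead monolayers that still look whole.

Decision. Inserts with both ingredients will be compared against those with neither. We expect damage in the single-ingredient groups and will not dilute the bile or reduce the inoculum on that account, since doing so could steer us away from the working condition. If the combined inserts are leakier or less viable, we will first try 0, 2, 4 and 8 mM with all four strains and select the passing dose closest to 4 mM. If they match, we will include 4 mM bile at every inoculation.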